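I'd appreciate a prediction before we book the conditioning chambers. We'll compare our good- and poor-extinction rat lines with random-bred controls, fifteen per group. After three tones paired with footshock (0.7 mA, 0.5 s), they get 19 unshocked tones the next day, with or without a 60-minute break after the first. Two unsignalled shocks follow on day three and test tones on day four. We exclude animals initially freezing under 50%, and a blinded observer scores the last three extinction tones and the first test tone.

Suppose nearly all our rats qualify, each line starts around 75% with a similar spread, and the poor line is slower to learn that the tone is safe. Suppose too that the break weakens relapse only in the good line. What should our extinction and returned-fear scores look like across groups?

The final freezing score begins as a tone-shock memory, so a line that learned more strongly could look as though it extinguished poorly. That would require a substantial difference in starting fear. Here all lines begin near 75% with similar spread, below the ceiling, and almost no animals are lost to exclusion. Unequal conditioning is therefore an unlikely explanation for later differences.

Extinction then suppresses the response while usually leaving the original memory behind. Whatever remains unsuppressed carries into day four, alongside fear restored by the unsignalled shocks and some spontaneous recovery or context freezing. Scoring the first test tone captures this before further extinction occurs. Because the poor line carries more freezing forward, it has less room to rise: going from 55% to 70% is a smaller rebound than going from 20% to 55%, despite greater final fear. This could affect rankings by rebound alone, but leaves the break comparison within each line intact.

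Over the last three extinction tones, freezing should be lowest in the good line, highest in the poor line and probably intermediate in controls, with little effect of the break. Rough illustrative values are 20%, 55% and 35%, respectively. Without the break, test freezing might return to about 55%, 70% and 60%. With it, the good line should stay nearer its extinction level, perhaps 30%, while the poor line and controls resemble their no-break counterparts. The expected result is a line difference at the end of extinction and a line-by-break interaction in returned fear.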